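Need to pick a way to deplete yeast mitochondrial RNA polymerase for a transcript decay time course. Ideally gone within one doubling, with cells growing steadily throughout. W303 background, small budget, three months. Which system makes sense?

I'd skip depletion and measure decay by 4-thiouracil pulse-chase, because no system reliably clears Rpo41 that fast during steady growth. Auxin degrons cannot reach matrix proteins, and promoter shutoff takes several doublings. In ade2 strains like W303, mitochondrial mf-Lon degrades tagged proteins appreciably only once adenine runs low and growth slows, which rules it out here.

Make your W303 URA3+, grow it in low uracil, label for about ten minutes, then chase with excess uracil. Sample over two hours, add a labelled spike-in, and capture the biotinylated RNA for RT-qPCR, correcting for growth. Spend the first fortnight confirming that mitochondrial transcripts label well enough.

If you must inactivate Rpo41 itself, use a temperature-sensitive allele alongside an equally shifted wild type. Ethidium bromide is the cheapest fallback for blocking transcription, but keep the course short because it also causes mtDNA loss.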